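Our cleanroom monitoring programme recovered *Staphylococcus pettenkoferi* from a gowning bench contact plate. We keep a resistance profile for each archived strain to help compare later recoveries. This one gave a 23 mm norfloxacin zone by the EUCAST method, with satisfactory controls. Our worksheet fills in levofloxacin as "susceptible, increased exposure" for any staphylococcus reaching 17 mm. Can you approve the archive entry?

A 23 mm zone is small for *S. pettenkoferi*, which normally gives around 36 mm. Starting that high, a strain can become levofloxacin resistant and still satisfy your worksheet's 17 mm rule. Clear the automatic entry and measure the levofloxacin minimum inhibitory concentration. Under EUCAST version 15, a value above 1 mg/L means resistant, which you should confirm by a second method before archiving. Treat other passing zones under about 30 mm in this species likewise. That threshold is provisional and rests on little evidence, so compare it with your own paired results.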